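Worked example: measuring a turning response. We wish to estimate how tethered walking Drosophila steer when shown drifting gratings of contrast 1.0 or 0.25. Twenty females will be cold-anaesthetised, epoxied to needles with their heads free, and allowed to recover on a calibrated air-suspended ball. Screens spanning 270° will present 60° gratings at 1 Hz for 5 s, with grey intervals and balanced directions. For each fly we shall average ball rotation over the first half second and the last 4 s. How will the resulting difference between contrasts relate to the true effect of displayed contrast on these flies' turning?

Let's start with what the ball method assumes. It grew from work on larger walking insects, and it needs an animal that walks when tethered and can readily turn the ball. Drosophila does both on a suitably light, air-supported ball. Inertia could soften the first half second, but it would have to cause a lag approaching that window to matter much, and the same mechanics apply at both contrasts.

Next we consider the free head, which can follow the grating and reduce retinal slip. Its travel is limited, while our pattern moves 60° each second for five seconds. More importantly, we asked about displayed contrast, so any head movement is part of the response we want.

We might also worry that turning adapts, or even reverses, during sustained high contrast. That would be real behaviour, and our separate early and late windows keep it visible provided we retain the sign.

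So we align rotations to stimulus direction, which cancels side bias through the balanced design, and subtract the 0.25 response from the 1.0 response within each fly and window. We should recover the true effect of displayed contrast on these tethered flies, apart from sampling noise, even if the early and late differences have opposite signs.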